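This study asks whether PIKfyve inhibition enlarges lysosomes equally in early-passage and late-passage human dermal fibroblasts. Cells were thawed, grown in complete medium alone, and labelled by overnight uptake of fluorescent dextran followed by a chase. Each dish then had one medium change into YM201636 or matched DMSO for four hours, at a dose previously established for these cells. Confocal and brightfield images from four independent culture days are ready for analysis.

Dosing was considered first. YM201636 can precipitate where transfection reagent remains in a dish, so recently transfected cultures should have at least three washes with complete medium before treatment. These fibroblasts took up their label by endocytosis and encountered no such reagent. The single medium change was therefore appropriate, and the images will be analysed as collected.

1. Files will be coded so that the analyst cannot see passage or treatment. The key will retain the dish and culture day for every field.

2. Fields will be excluded only for poor focus or saturation. Cells cut by the image border will be omitted, and exclusions will be counted for each group.

3. Cell outlines and dextran-positive compartments will be segmented with one set of parameters. A random selection of masks will be checked by eye to confirm that large compartments remain whole and neighbours remain separate.

4. The primary measure will be median compartment area per cell. Compartment number and the fraction of cell area occupied by vacuoles will be secondary measures.

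5. Log-transformed values of the primary measure will be averaged within each dish and then within each condition for each day. Culture day will be the unit of replication.

6. For each passage group and day, the drug response will be the mean log area with YM201636 minus the mean log area with DMSO. This accounts for differences in starting size.

7. Early and late responses will be compared with a two-sided paired t test. Their mean difference will be back-transformed and reported as a ratio of fold enlargements with a 95% confidence interval.

8. Every day's values will be plotted alongside the summary. A wide interval spanning one will be described as inconclusive, and conclusions will be limited to the dose and duration used.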